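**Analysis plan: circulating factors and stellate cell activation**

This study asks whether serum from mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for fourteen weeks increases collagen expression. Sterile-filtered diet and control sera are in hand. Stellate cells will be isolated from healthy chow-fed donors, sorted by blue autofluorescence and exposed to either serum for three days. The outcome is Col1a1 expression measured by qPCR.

Cells isolated from CDAHFD livers require antibiotics from digestion onward, probably because the tissue carries gut bacteria. They also require a green gate to distinguish fragile, droplet-laden cells of apparent stellate identity. Here, all digested livers come from chow-fed donors, and the diet contributes only filtered serum after sorting, so neither measure is needed.

We will use our standard aseptic isolation and blue gate. Each donor's cells will be split between the two sera. We will normalize Col1a1 to reference genes and report the mean paired difference in ΔCt, with its confidence interval, using donors as replicates.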